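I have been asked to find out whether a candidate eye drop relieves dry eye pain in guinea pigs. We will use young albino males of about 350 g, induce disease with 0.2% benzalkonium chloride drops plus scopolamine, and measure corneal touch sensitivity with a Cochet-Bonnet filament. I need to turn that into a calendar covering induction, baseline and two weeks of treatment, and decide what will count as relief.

My calendar depends on when there will be hypersensitivity to relieve. A week or two of induction sounds ample, but experience with this regimen is that corneas around day 10 are swollen, sometimes ulcerated and almost numb. A baseline then could persuade me that the model had failed or the nerves were gone for good. With dosing unchanged, swelling and ulcers mostly resolve by day 21, and the corneas are hypersensitive from then through day 35. Epithelial damage and low tear production persist.

Acute surface injury might explain the numbness, or nerves might be damaged and then recover in an overexcitable state. Neither idea has been tested, and my steps are the same for both.

First, I will agree on veterinary monitoring and humane endpoints, because the injury is severe.

Second, I will give the benzalkonium chloride in both eyes three times daily and 0.5 mg of subcutaneous scopolamine hydrobromide four times daily, with saline controls alongside. I will continue through the numb period as welfare allows.

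Third, and most important, I will take the baseline on day 21. I will randomize once ulcers have largely healed and the animals blink at a longer, softer filament than the saline controls do.

Fourth, I will treat from day 22 through day 35 while induction continues. Nobody has compared this schedule with other start days or with stopping induction, but it works in practice.

Fifth, I will compare treated animals with untreated model animals measured on the same days. Sensitivity tends to keep rising, so change from an animal's own baseline could hide a benefit.

Finally, I will examine the corneal surface and nerves. Injury can also reduce blinking, so I will count lower sensitivity as relief only if neither has worsened.

I am booking the animals for 35 days, with the baseline on day 21.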